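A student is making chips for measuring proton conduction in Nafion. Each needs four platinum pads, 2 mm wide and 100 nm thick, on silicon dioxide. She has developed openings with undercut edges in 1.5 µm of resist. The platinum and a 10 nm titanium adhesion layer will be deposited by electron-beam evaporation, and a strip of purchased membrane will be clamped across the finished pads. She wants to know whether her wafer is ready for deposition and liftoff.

**1. When can resist ten times thicker than the finished film still be too shallow?**

This can happen when the coating arrives as a dilute liquid, whose depth is roughly the dry thickness divided by the solids volume fraction. Spin-cast Nafion can start tens of micrometres deep, cover low walls and dry as a connected sheet. For that job, limited experience favours starting with 15–20 µm of resist to isolate each pad.

**2. Does that concern apply to this wafer?**

It does not, because the metals are evaporated. They condense directly as solids, so no liquid layer ever submerges the resist. The Nafion is added afterwards as a finished membrane and takes no part in liftoff. The relevant comparison is 1,500 nm of resist against 110 nm of metal, a comfortable ratio of about fourteen.

**3. What should she do next?**

She should proceed with the resist she has. She evaporates the titanium and platinum, soaks the wafer in her usual remover with gentle agitation, then rinses and dries it. The undercut helps keep the pads separate from the unwanted metal. A routine inspection for flakes and shorts completes the job.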